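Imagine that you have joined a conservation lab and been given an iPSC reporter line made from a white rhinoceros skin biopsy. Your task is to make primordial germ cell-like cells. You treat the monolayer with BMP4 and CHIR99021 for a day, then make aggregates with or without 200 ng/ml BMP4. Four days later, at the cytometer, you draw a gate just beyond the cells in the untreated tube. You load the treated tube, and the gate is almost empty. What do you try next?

Go back to the tube you called untreated. Those cells had BMP4 and a WNT agonist before aggregation. Germline specification needs BMP, but in some lines a second helping suppresses it, so you may have just gated out your success. Redraw the gate using undifferentiated and reporter-free cells. Then compare doses from zero to 200 ng/ml, all equally replicated, by percentage, yield and germline markers. If zero wins, adopt it. We have little evidence about how widespread this behavior is, which is why you test every clone.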